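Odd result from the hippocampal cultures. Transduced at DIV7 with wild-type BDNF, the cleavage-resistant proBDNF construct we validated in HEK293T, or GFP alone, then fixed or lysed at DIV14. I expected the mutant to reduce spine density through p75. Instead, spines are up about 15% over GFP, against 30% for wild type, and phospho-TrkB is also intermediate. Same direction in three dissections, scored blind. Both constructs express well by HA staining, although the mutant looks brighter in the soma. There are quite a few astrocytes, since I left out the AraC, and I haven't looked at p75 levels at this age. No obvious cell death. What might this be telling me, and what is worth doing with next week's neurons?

My best bet is that your mutant is yielding some mature BDNF. Resistance in HEK293T doesn't guarantee resistance in mixed cultures, where other convertases, plasmin or metalloproteinases can cut at nearby sites. A little mature protein would explain both intermediate readouts.

Next week, I would do the following:

- Blot lysate and concentrated medium from all three groups with an antibody to the mature domain, collecting into protease inhibitors. A band near 14 kDa above the GFP level, alongside the roughly 32 kDa precursor, supports cleavage. If your HA is C-terminal, it will distinguish construct from endogenous BDNF. You can check existing lysates now, but they can miss cleavage that shows in the medium.
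- Compare cultures with and without 1 to 2 µM AraC from about DIV3, and try aprotinin, GM6001 or a convertase inhibitor separately for the final 48 hours. Less mature band would implicate glia or that class of protease.
- Add TrkB-Fc at about 1 µg/ml from transduction. Losing the spine gain would implicate secreted ligand, though it won't identify which form.
- Blot for p75, which declines as hippocampal neurons mature. Low levels could explain the missing spine loss, but not the increase.

If the mutant is cut, scan the whole precursor for candidate backup sites such as RXXR. Check any new mutant for secretion and cleavage in these cultures before crediting its effects to proBDNF.

The brighter soma may mean poorer secretion, so compare medium with lysate. If you find no cleavage, consider weak TrkB activation by proBDNF itself or increased endogenous BDNF release. As a fallback, apply purified cleavage-resistant proBDNF for 24 hours to glia-poor cultures, checking afterwards that it stayed intact.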